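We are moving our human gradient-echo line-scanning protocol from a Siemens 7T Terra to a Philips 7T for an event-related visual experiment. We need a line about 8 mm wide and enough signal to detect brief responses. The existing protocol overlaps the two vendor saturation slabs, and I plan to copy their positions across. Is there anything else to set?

Choose the gap afresh. Vendor slabs leave a line wider than their nominal gap on both systems, but by different amounts. A Philips set-up can reach 7–9 mm without overlap, so copying yours risks needlessly sacrificing signal within the line.

Collect phase-encoded FLASH with saturation on and off, and compare half-maximum width, leakage and centre signal. Your target does not need the four custom bands used for 4 mm lines. Begin at +4 mm, expecting roughly your desired width, and step down only if it is too broad, stopping near 8 mm with adequate centre signal.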